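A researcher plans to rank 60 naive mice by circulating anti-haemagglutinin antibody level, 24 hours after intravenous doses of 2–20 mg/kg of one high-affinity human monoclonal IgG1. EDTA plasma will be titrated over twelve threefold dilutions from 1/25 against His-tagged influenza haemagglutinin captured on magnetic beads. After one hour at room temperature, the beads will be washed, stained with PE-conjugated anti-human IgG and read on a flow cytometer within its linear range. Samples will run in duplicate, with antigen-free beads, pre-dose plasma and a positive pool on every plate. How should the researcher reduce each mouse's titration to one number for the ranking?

Every mouse received the same monoclonal, so affinity is constant and concentration should simply slide one binding curve along the dilution axis. The useful number is the size of that shift, provided the curves are bracketed and share a shape.

Coverage looks adequate. These doses should leave roughly tens to a few hundred micrograms per millilitre after a day. The series runs from 1/25 to about one in four million, taking antibody from around micrograms per millilitre to negligible levels. The transition should fall inside it, although the lowest doses may not fully saturate. Depletion of antibody by the beads, or incomplete equilibration, would move the midpoint but preserve the order when bead numbers and timing are constant. A classical hook is unlikely because unbound antibody is washed away before staining.

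The plasma also brings EDTA into the wells. At several millimolar in the tube, it will be around 0.2 mM in the first dilution. If the His tag is held by nickel or cobalt, an hour's exposure could release some haemagglutinin, which would leave in the wash with its bound antibody. Neither antigen-free beads nor pre-dose plasma would reveal that loss, since both are dark anyway. Capture through an anti-His antibody would avoid it. Even on metal, the effect should be concentrated in the first wells, because EDTA falls to a few micromolar by the fourth or fifth. This argues against using maximum signal or area under the curve, but should largely spare the transition.

The researcher should therefore report the log dilution giving half-maximal binding, from a four-parameter logistic fit to background-subtracted median fluorescence, with plateau and slope shared within each plate and the result expressed relative to the positive pool. As the one precaution, any initial wells that dip below subsequent dilutions should be omitted by a uniform rule, so they cannot drag down the plateau. This is very likely to rank the mice correctly, apart from neighbours within duplicate error.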